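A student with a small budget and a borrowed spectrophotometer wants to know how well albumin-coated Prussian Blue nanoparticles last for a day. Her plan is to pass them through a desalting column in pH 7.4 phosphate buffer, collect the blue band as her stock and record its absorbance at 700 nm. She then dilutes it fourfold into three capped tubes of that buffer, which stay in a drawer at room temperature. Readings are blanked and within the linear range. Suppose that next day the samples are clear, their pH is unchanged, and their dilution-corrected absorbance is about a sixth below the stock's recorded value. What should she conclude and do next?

A loss of one sixth probably reflects real fading, and the buffer itself is a plausible cause. Prussian Blue is most stable in acid. At pH 7.4, hydroxide can slowly attack its iron-cyanide framework, while phosphate can encourage breakdown by binding ferric iron. The products absorb little at 700 nm and need not produce visible cloudiness. An unchanged pH does not exclude this, because the buffer replaces the hydroxide consumed. Albumin keeps particles apart, but is unlikely to seal them against small ions.

The column dilutes the sample and may retain some particles, but neither effect explains the drop, since the reference reading came afterwards. The drawer excludes light-driven fading, and the caps limit evaporation, which would raise absorbance anyway. Blanked readings within the linear range make a simple optical error unlikely. Clear samples argue against gross aggregation, although they do not exclude a thin deposit on the tube walls.

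The remaining ambiguity is that the diluted tubes were never read at the start. A consistent pipetting error or rapid adsorption could lower all three together and resemble overnight decay. For now, she can report about 17% less blue absorbance after dilution and a day in this buffer, without equating that to 17% fewer particles or a failed coating.

She should repeat the run, reading each tube immediately after dilution and again after gentle mixing the next day. Alongside it, she should run a portion of the same preparation desalted and diluted in a weakly binding buffer such as MOPS, matched for pH and approximate ionic strength. An immediate shortfall would point towards handling, greater overnight fading in phosphate would implicate that buffer, and similar fading in both would suggest that pH 7.4 itself limits how long the particles last.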